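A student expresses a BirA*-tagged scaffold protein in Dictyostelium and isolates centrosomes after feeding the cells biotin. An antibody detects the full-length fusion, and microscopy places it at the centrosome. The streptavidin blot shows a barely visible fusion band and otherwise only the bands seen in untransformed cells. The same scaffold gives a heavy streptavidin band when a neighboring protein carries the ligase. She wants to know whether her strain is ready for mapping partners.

**1. When can a working fusion give a faint band?**

This can happen when the bait accepts biotin poorly. Its neighbors can then be labeled strongly while it stays pale.

**2. Does that explanation fit here?**

It does not. A neighboring ligase labels this scaffold heavily, so it is a good acceptor. With no other proteins labeled either, the ordinary interpretation holds, and the labeling reaction is working badly.

**3. What should she do next?**

She should check the biotin supply, expression level and ligase activity, correct the fault, and repeat the blot before mapping partners.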